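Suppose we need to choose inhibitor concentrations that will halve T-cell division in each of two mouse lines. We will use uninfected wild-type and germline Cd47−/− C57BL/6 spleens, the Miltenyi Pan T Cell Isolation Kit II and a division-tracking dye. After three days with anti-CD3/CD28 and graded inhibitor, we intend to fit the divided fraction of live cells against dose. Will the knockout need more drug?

The fitted concentration describes whichever cells enter the curve.

1. Immature NK cells lack the cocktail's targets and enter the wells, in greater numbers from knockouts. NK1.1+ cells also divide during stimulation, particularly in knockout cultures.

2. Assume for simplicity that harvested cells are either conventional T cells or NK1.1+ cells. At dose d, the divided fraction is D(d) = [1 − w(d)]T(d) + w(d)K(d), where w is the NK1.1+ share and T and K are the populations' divided fractions.

3. Halving D therefore need not halve T. Normalizing to untreated wells does not remove the second term.

4. To obtain T directly, stain both lines for viability, CD3, CD4, CD8 and NK1.1 after isolation and at harvest. Seed the target T-cell count divided by the initial CD3+ fraction, then score only NK1.1-negative CD4+ and CD8+ cells.

5. Neighboring contaminants could still influence T, so substantial or unequal carryover calls for parallel curves with sorted CD4+ and CD8+ cells.

Choose each concentration where T(d)/T(0) = 0.5, using the sorted curves wherever the preparations disagree.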